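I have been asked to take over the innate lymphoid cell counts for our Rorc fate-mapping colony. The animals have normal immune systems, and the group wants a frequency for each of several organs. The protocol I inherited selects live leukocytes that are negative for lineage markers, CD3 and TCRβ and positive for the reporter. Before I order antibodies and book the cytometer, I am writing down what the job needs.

αβ T cells carry this reporter too, and they are so numerous that a few with downregulated CD3 and TCRβ can swamp the ILCs. They could be roughly 40 to 80% of my inherited gate. CD127 or CD90 will not help me, since both cell types express them. I need CD5, which stays high on those T cells.

I will give it a separate channel, since dim cells are hard to resolve in a dump. After the existing gates and doublet exclusion, I will keep only CD5-negative events, drawing the line from a fluorescence-minus-one tube and each sample's T cells. For each organ of each mouse, I will measure the CD5-positive fraction, f, and report apparent frequency × (1 − f) with the plot.

That rough range has little data behind it, so only my own f will do. As a check, I can sort both fractions and compare Trac and Trdc transcripts with αβ, γδ and non-T controls. Earlier counts without CD5 get a warning that they may include many T cells.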